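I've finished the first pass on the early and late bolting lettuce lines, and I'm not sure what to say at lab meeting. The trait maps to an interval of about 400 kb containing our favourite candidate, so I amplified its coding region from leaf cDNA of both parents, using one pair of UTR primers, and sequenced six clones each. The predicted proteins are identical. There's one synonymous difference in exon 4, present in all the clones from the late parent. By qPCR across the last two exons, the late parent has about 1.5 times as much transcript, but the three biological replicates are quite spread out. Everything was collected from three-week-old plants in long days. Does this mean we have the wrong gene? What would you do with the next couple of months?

No, it could still be the right gene. You have evidence against a protein difference in the transcript you cloned, but regulatory changes often underlie flowering time variation. At lab meeting, I'd say that the predicted proteins match with one primer pair, expression is inconclusive, and the candidate remains unproven.

I'd put most effort into narrowing the interval. Genotype several hundred to a thousand F2 seedlings with flanking markers and keep the recombinants, adding your exon 4 SNP as an internal marker. Start now, because 400 kb may yield only a few, and scoring bolting could run beyond two months.

Meanwhile, sample leaves and shoot apices weekly through the floral transition, with five or six biological replicates, two stable reference genes and a fixed time of day. One age could easily miss the difference. If you have F1 plants, use that SNP to compare allele ratios in cDNA and genomic DNA. A reproducible skew in cDNA indicates a cis regulatory difference, with both alleles sharing the same environment.

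Before ruling out a protein difference, reclone from both parents with a second, non-overlapping 5′ UTR primer, sequencing about twelve clones per primer and keeping leaf and apex separate. Even in an inbred line, a duplicated first exon with a different UTR can give a second coding sequence that one pair misses. How often this happens is unknown.

Also sequence the genomic locus from both parents, including introns and 2 to 3 kb upstream, looking especially for insertions and deletions. If the primers disagree, search many kilobases upstream for extra exon copies. Review the interval's other genes too, ideally by resequencing the parents. I'd switch candidates if recombinants exclude yours, and save knockouts or complementation for whichever survives.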